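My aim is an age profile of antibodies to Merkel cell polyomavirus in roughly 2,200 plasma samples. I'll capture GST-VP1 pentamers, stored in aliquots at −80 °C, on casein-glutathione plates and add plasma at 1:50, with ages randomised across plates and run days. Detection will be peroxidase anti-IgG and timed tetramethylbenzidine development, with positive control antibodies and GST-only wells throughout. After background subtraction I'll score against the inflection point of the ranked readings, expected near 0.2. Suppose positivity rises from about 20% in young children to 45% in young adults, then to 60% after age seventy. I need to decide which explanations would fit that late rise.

Before interpreting the rise, I'd consider whether older plasma simply binds more nonspecifically. Your GST-only subtraction removes most reactivity to GST, casein and the plate, and randomisation stops run drift from tracking age. A residual artefact would have to push over a quarter of otherwise negative older people across the cutoff, which seems unlikely unless many readings crowd around 0.2. Check that the rise survives a moderately higher threshold.

Cross-reaction with other polyomaviruses is also possible, but the exposed VP1 loops differ considerably from those of the common BK and JC viruses, so I wouldn't expect it to supply 15 percentage points. Competition with soluble Merkel and heterologous pentamers in a subset would test that.

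I would read the rise as a real increase in detectable antibody, with three explanations that fit. Continued adult infection needs only roughly 0.6% of seronegative people to convert each year over fifty years, although a rise confined to old age would need a higher late rate. Increased replication of persistent virus as immune control weakens, or re-exposure, could boost previously subthreshold antibodies. A birth-cohort effect would also fit, if today's oldest people were more exposed when young. Better survival of seropositive people is much less plausible, and Merkel cell carcinoma is far too rare to contribute.

Your cross-sectional profile cannot separate those three. Higher titres among older positives would lean towards boosting, but distinguishing change with age from a cohort effect needs serial samples or archived plasma from earlier decades.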